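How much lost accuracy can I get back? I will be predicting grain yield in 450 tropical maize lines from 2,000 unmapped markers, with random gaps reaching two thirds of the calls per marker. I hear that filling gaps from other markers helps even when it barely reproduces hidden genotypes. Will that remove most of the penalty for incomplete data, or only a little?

You cannot count on any fixed share. For grain yield in tropical maize, random forest imputation can predict about 30% more accurately than marker means while its median per-marker R² is near zero. That is a relative gain over mean filling, so it does not tell you how close you will come to complete genotypes. Gains also vary by panel and trait, and yours could be small.

Still, heavy missingness is where the advantage is largest, and rejecting the imputer for poor recovery would forfeit it.

Retain markers with up to about 70% missing and initialize the gaps with means. Going from the most complete marker to the least, regress each one's observed calls on the other markers with a 100-tree forest, and insert the unrounded average prediction. Exclude yield throughout. Repeat for at most ten passes, reverting to the preceding matrix as soon as sum((new − old)²)/sum(new²) rises.

Train your yield model on that matrix, without promising anyone the accuracy of complete data.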